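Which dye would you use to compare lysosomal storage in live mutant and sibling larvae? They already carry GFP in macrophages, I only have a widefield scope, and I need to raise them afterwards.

I'd use LysoTracker Red DND-99. It separates well from GFP, is bright enough for widefield, and larvae generally grow up normally after a short stain.

Assuming these are zebrafish at 3 to 5 dpf, start with 5 to 10 µM in embryo medium, with no more than 1% DMSO, for 45 to 60 minutes at 28.5°C in the dark. Wash three times for five minutes, anesthetize with tricaine and mount in 1% low-melting agarose. Image macrophages in the thin tail region, where haze is lowest, or tectal microglia if you expect a brain phenotype. The tail also lets you skip PTU, which is preferable for fish you'll raise.

Stain mutants and siblings together, keep exposure and time since washing constant, and include unstained larvae for autofluorescence. Outline cells using GFP, measure red area and intensity within them, and average per larva. Afterwards, free each fish into a numbered well so you can match images to genotypes.

If the groups look alike, reimage after two hours in dye-free medium. In npc1 mutants at 3 dpf, the olfactory placodes stay bright while those of siblings fade. This may not hold for macrophages or other mutants, so check against genotypes.

Neutral red, at 2.5 µg/ml for two to three hours, is a cheaper option for quick brightfield sorting, though harder to quantify. LysoTracker Deep Red is useful if background is troublesome and you have Cy5 filters.

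All three report acidic compartments rather than stored material, so a mutant with poor acidification can look dim despite swollen lysosomes. Check for enlarged, vacuolated macrophages too.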